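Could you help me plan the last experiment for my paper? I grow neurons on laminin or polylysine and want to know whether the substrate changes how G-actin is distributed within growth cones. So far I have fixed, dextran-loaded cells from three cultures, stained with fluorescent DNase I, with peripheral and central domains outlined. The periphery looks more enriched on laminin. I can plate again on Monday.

The standard readout is E, the peripheral DNase I/dextran ratio divided by the central one. Its weakness is that the probe also marks pointed ends and mitochondria, so a substrate that rearranges either could change E without moving any monomer.

On Monday, plate two sister sets per substrate, aiming for a dozen cones each. Fix one as before. Permeabilize the other alive for 3–5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, 10 µM phalloidin, and 10 µM taxol, matched to your medium's osmolarity. Rinse once, then fix. Use 5 µg/mL DNase I and the same imaging settings throughout.

After background subtraction, divide each domain's mean DNase I intensity in extracted cells by its fixed-first counterpart, without dextran normalization. Publish these residual fractions beside E for both substrates, and repeat across cultures.

I would expect more residual in the organelle-rich center, making E too low, though the evidence is slim. If laminin instead raises the peripheral residual, your substrate effect could be an artifact.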